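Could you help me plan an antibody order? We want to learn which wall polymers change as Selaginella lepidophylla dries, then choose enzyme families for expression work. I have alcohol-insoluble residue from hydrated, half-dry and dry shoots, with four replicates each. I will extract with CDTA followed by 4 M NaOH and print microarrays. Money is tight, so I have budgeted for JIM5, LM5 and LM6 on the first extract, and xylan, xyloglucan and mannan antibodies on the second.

The usual economy is to look for pectin in CDTA and hemicellulose in NaOH, but in a spikemoss it can miss most of the pectin signal. Homogalacturonan, galactan and arabinan epitopes come out mainly in NaOH. You could dismiss pectin enzymes as candidates without having properly measured their substrates.

1. Assign JIM5, LM5 and LM6 to NaOH first. This change matters most. Although JIM5 prefers partly methyl-esterified homogalacturonan and alkali removes esters, it can still detect the polymer after 4 M NaOH.
2. Order LM19 for the same extracts. It recognizes unesterified homogalacturonan and will show whether JIM5, whose performance after alkali differs between labs, is missing material.
3. Pilot the whole panel on both extracts of hydrated and dry shoots. The evidence is semi-quantitative and rests mostly on one spikemoss species, so check your own.
4. For each antibody, calculate the alkali share as NaOH signal / (CDTA signal + NaOH signal). Use unsaturated spots representing equal starting wall mass.
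5. Drop a combination only if it consistently contributes almost nothing. Your likely saving is hemicellulose antibodies on CDTA, since their spikemoss signals lie almost entirely in NaOH. Keep pectin antibodies on CDTA too where stocks allow.
6. Check surprising signals by pretreating arrays with increasing doses of an enzyme specific to that polymer, alongside buffer controls. Genuine signals should fade.
7. Before describing pectin as scarce at any stage, measure sugars in the starting walls, both extracts and the final residue. Much can remain unextracted, and longer extraction will not cure that. Immunolabeling sections can reveal what was missed.

Then choose enzyme families from the epitopes that change consistently across replicates. The shares are not mass fractions, and NaOH signals cannot reveal native esterification, so do not use them to infer methylesterase activity.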